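When does losing a response prove that a particular partner was needed? The gene regulator YAP can be mutated so that it no longer binds TEAD, but its association with SRF weakens too. In mammary cells, some responses then disappear even though depleting TEAD itself increases them.

A yeast reporter offers a related warning. Its lysines are replaced so that ribosome-stalled copies avoid destruction and can aggregate. With GFP, the replacement also lowers abundance, possibly by spoiling folding, and aggregates are missed. In each case, an apparently precise change has a second effect.

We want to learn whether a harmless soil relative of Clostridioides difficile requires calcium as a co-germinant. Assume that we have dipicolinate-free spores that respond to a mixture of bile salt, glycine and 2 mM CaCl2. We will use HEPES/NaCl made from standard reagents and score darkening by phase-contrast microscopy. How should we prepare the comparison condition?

We must take one function away from an ingredient that could have others. The more thorough the removal, the likelier it is that unrelated failures will be counted as evidence of necessity.

- Chelating calcium would correspond to mutating YAP or replacing lysines.
- The co-germinant signal corresponds to TEAD binding or destruction, the intended targets.
- A trace calcium function would correspond to SRF binding or reporter abundance.

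Chelation could therefore make a dispensable signal look required. Unlike those protein alterations, though, it can be adjusted by dose.

C. difficile appears to need low-micromolar calcium, probably as a cofactor, far below co-germinant concentrations. Whether this relative does is unknown. Simply omit CaCl2, use neither chelator nor resin, and call the condition "no added calcium". Germination there would show that the signal is dispensable. In other wells, titrate 0–50 µM EGTA. If it blocks germination, take the lowest effective dose and compare no addition, EGTA, equimolar CaCl2 and both. A trace requirement predicts some rescue, with no stimulation by calcium alone.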